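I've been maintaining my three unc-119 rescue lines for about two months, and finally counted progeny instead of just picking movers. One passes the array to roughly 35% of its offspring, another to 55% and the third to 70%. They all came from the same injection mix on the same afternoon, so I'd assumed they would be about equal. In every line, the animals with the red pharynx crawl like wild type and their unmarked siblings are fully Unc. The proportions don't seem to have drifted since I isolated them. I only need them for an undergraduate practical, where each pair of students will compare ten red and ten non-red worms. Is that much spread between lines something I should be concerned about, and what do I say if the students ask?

No, that spread is entirely normal. Transmission of 35 to 70% is typical of extrachromosomal arrays, and stable rates with rescue that follows the red marker mean all three lines are behaving as they should.

If the students ask, you could say: "The injected DNA joins up into an extra mini-chromosome, called an array. Each line formed its own, with a different size and structure, even though the mix was the same. Arrays aren't shared out as reliably as real chromosomes when cells divide, so each is lost at its own characteristic rate. Worms that inherit one get both the red marker and a working unc-119 gene, so they crawl normally."

For the practical, I would use the 55% line, because it gives roughly equal numbers of both kinds of worm. Either of the others will do as a backup.

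- Put about five red young adults on each seeded plate, four days ahead at 20°C, and remove them after a day. One plate per pair, plus a few spares, should give plenty of L4s and young adults.

- Keep the plates well fed, and carry on maintaining the lines from red movers. The unc-119 mutants cannot form dauers, so starved plates become enriched for array carriers.

- Have students compare worms of similar stage and classify them by fluorescence, since picking by movement makes the comparison circular. One partner can score colour while the other independently counts body bends for 30 seconds.

- Remind them to search the whole lawn, because the Unc animals stay near where they hatched and tend to be smaller.

With a whole class looking, someone may find a red Unc worm or a non-red mover. That is usually a mosaic, which lost the array in some cell lineages during development, and it makes a good discussion point because the marker is seen in the pharynx while unc-119 is needed in neurons.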